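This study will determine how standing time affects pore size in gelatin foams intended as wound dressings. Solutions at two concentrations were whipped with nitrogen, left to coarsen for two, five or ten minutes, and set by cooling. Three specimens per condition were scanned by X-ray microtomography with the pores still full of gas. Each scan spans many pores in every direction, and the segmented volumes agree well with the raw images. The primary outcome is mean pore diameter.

We will apply a calibrated 3D distance transform to the unedited pore masks and report mean local thickness as the volume-weighted diameter. This approach underestimates size when coarsening liquid blends leave matrix droplets suspended inside pores, because each droplet acts as a wall. Our pores are gas bubbles, which cannot hold gelatin drops in suspension, so no reassignment or manual substitute is planned. All specimens will receive identical processing. Diameter will be plotted against standing time for each concentration, and differences will be interpreted as differences in bubble size.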